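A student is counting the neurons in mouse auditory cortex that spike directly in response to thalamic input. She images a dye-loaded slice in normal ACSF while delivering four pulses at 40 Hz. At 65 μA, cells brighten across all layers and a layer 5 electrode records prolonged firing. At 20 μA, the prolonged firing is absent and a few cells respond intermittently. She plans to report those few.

**1. Why is her count likely to be too low?**

She assumes that direct spikes are recruited before UP states, the network bursts seen at 65 μA. The order is often reversed, so a current that avoids bursts also misses direct targets. Counting during bursts would overshoot, because imaging cannot separate the two kinds of spike.

**2. How should she obtain a better count?**

She should choose a current that reliably evokes UP states in normal ACSF but none in high-divalent ACSF (about 4 mM CaCl₂ and 4.2 mM MgCl₂, without phosphate or sulfate). After confirming that the early field potential is preserved, she should average at least nine burst-free trials in that solution. Responders are cells whose ΔF/F exceeds three baseline standard deviations over roughly 130 ms.

**3. What remains uncertain?**

High divalents may silence marginal targets, and remaining responses need not be monosynaptic. Patching should show latencies under 10 ms with jitter under 1 ms, while CNQX plus APV exposes antidromic cells. Support for the reversed order is slim, so she should check spike timing across several currents.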